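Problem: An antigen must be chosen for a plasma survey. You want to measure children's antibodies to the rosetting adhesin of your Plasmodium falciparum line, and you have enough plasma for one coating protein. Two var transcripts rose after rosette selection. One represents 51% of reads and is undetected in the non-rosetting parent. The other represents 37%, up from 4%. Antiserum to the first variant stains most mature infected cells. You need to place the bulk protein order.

Test both variants for function before spending any plasma. The exclusive, well-stained one could be a passenger displayed beside the adhesin, so your survey would measure antibodies to the wrong protein. Low transcription in the parent does not exclude its rival.

Make both NTS-DBLα domains together. Measure their binding to uninfected erythrocytes, and compare IgG against each for rosette disruption, with irrelevant-variant controls. Order the antigen for which binding, disruption and surface staining agree. Co-display has been reported in very few lines, and two-color staining can check yours.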